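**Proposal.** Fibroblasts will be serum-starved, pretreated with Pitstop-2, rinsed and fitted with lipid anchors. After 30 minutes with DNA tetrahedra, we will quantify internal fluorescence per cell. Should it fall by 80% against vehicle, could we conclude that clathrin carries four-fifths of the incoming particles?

**Review.** This inference rests on an intervention having only its advertised effect. Any other loss it causes gets charged to the same account. Liposomal clodronate aimed at abdominal macrophages also destroys those in the liver, making the abdominal cells seem responsible for both populations' work. Here the hidden casualty could be attachment, which would make four-fifths an overestimate.

For unexplained reasons, endothelial cells pretreated with endocytosis inhibitors bind fewer DNA nanospheres, even through synthetic anchors. Fibroblasts may do likewise, so allow for surface and internal signals both falling. Please measure them separately, normalise each to vehicle, and compare binding at 4 °C, where endocytosis stalls. Argue for blocked entry only if internal signal falls substantially further than surface signal.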